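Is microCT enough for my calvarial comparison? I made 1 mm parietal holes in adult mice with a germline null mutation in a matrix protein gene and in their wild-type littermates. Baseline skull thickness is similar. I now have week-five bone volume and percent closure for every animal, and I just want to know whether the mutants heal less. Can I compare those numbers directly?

Best answer: Yes. Pooled numbers become misleading when a manipulation reaches only some repair tissues, as with a Cre line that misses the dural side, where most new bone grows. You would then measure the outer, edge and dural bone individually. Your mutation is germline, so every one of those tissues lacks the gene, and that source of dilution is absent. Keep the region and threshold identical across animals, analyze blind, and compare genotypes using Welch's t-test with one value per mouse. Report both outcomes with confidence intervals.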